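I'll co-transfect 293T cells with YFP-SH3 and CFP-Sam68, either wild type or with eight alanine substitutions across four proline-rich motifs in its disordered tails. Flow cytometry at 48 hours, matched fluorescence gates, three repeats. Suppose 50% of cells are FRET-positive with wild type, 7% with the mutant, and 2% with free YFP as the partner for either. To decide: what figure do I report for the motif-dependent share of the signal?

Your calculation depends on the substitutions removing binding sites while leaving the rest of Sam68 working. Alanine scanning grew up on folded proteins, where interpretation relies on the fold surviving, and eight changes there would be worrying. Yours lie in disordered tails, where short linear motifs bind SH3 domains and there is little fold to lose. The folded RNA-binding core is untouched, and matched fluorescence gates account for differences in abundance. General misfolding is therefore an unlikely explanation for so large a drop.

The other consideration is that percentage positive is a thresholded readout, so it need not scale with the number of complexes. That affects how you label the figure, but with matched expression and the same background for both constructs, the comparison is sound.

Subtracting background leaves 48 percentage points for wild type and 5 for the mutant, so the motif-dependent share is 43/48. Report that about 90% of the above-background FRET-positive signal depends on these motifs, giving the raw 50%, 7% and 2% alongside it. Describe it as a reduction in FRET-positive cells, since it does not measure a change in affinity.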